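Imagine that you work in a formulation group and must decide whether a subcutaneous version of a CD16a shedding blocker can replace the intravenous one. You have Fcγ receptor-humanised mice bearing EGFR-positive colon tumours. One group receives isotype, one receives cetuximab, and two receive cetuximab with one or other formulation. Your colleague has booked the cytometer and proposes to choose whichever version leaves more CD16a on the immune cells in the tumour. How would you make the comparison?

I would bleed the mice and compare the formulations on circulating NK cells. Your colleague's rule could pick the weaker product, because tumour NK cells and macrophages can have less CD16a under an effective combination. Remember that cells also make and internalise this receptor. Those processes probably shift within a tumour, although the mechanism has not been established.

So stain fresh blood in the cold with a CD16 clone that does not compete with your blocker. Gate live CD45⁺CD3⁻NK1.1⁺ singlets, without using CD16 to find them, and set the positive boundary with a fluorescence-minus-one control. Work out the percentage positive for each mouse.

Now ask whether cetuximab alone lowered that percentage relative to isotype. If it did not, you have no loss to prevent. If it did, subtract the cetuximab-only mean from each combination mean, and compare those two rescues with their confidence intervals.

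This pattern has only a narrow evidence base, so run a pilot in your colon model before deciding how close the formulations must be.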